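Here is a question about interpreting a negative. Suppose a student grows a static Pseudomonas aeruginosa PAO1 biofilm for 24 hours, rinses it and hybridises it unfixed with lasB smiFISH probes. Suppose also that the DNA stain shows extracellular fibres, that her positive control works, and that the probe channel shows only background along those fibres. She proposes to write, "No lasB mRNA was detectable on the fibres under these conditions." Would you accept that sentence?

You should. Some of you will hesitate, because you remember that blank fibres can mislead. That happens in mature static PAO1 biofilms, at three to five days, where lasB probes miss intact fibres and label them after a partial DNase I digestion. Had she proposed a culture of that age, I would ask for 0.05 to 0.1 milligrams per millilitre of enzyme, for half an hour at 37°C, before hybridisation.

Now look at her growth time. It is one day. Fibres that young show no lasB signal even after digestion, so sending her back to add the enzyme would lead her to the same sentence.

Notice, too, how well her wording fits the observation. The DNA stain establishes that there are fibres to examine, and the positive control establishes that the probes work. She claims only that the transcript is undetectable on those fibres, which leaves the cells and older biofilms as separate questions. Have her put the culture's age in the figure legend and report the negative as written.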